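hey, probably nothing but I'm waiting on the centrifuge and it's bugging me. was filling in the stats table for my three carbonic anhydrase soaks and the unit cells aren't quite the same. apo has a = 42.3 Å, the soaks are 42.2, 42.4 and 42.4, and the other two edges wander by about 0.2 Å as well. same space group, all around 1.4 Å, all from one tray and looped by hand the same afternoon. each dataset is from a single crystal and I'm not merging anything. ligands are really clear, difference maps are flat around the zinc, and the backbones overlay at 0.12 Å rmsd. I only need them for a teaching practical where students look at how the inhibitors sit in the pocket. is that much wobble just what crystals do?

Yes, that's just what crystals do. Your a edge is within 0.1 Å of the apo value, about a quarter of a percent, and 0.2 Å on the other edges is equally ordinary. Crystals from one tray each get a slightly different soak, time in the air and cooling rate, which easily moves a cell that much.

With clear ligands, flat difference maps around the zinc and backbones agreeing to 0.12 Å, there's nothing to fix or reprocess. Put each dataset's own cell in the table and carry on.

For the practical, superpose copies of the three complexes on the apo model so students can flick between inhibitors in the same view. If they'll be looking at density too, give them the original coordinates with the matching MTZ files for that part, since moving a model leaves its map behind.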